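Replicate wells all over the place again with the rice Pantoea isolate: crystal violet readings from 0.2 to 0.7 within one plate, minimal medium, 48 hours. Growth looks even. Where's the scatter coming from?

With even growth, my best bet is the washing. Pantoea often makes a slimy, loosely attached film, so small differences in rinsing remove very different amounts. Map your existing readings onto the plate layout, and inspect the next plate before dissolving the dye, looking for these causes in order.

1. Torn rings, bare patches or differences that follow pipetting order indicate film loss. Aspirate slowly from the same spot, run 200 µL of PBS down the wall, and wash just twice. Then dry the plate at 60°C for 45–60 minutes to fix the film before staining.
2. Purple clumps or smears in the high wells suggest leftover pellicle, sediment or dye. Remove any floating skin consistently, filter your 0.1% crystal violet, and rinse after the 15-minute stain until blank wells are nearly colourless.
3. A difference between outer and inner wells points to evaporation or temperature, which can affect biofilm without much changing growth. Fill the perimeter with water and incubate plates unstacked in a humid box.
4. Rings that stay purple after extraction mean the solvent hasn't reached or dissolved all the dye. For 100 µL cultures, use 125 µL of stain and 150 µL of 30% acetic acid. Leave for 15 minutes, mix, and transfer 100 µL to a fresh plate, avoiding bubbles, to read at 590 nm.

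The quickest test is one plate inoculated from a single well-mixed suspension, using only the inner wells. Wash half your usual way and half gently, with medium-only blanks in each half. If gentle handling raises and tightens the readings, you were losing film. A coefficient of variation around 10–20% across six to eight wells is respectable for this assay.

Set up a second plate to stop at 24 hours, too, because by 48 the film may be dispersing unevenly. If both remain noisy, try tissue-culture-treated plates for a potentially better grip, or peg lids, which you wash by dipping and which avoid settled cells.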